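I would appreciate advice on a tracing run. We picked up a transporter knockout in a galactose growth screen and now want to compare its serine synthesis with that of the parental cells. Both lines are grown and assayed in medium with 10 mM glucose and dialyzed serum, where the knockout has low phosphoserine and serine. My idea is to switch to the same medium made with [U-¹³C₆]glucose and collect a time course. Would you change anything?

Go ahead as planned. Choosing a tracer becomes awkward when a defect appears only on galactose, because the available nutrients label 3-phosphoglycerate poorly and prolonged glucose might erase the phenotype. Your cells show their defect while growing on glucose, so labeling their usual sugar is appropriate.

Switch to warm, otherwise identical medium containing 10 mM [U-¹³C₆]glucose and sample replicate wells over time. Correct for natural abundance and calculate M+3 over the sum of M+0 through M+3. Confirm comparable 3-phosphoglycerate labeling, then compare phosphoserine and serine before their labeling levels off.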